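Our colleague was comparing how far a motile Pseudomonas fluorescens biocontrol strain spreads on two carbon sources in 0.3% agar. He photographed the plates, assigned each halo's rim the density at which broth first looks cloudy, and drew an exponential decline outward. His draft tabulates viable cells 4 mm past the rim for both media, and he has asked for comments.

This table could badly understate both populations and even rank them wrongly. Hazy agar can conceal cells, and swimmers may outrun visible growth. For Bradyrhizobium, such extrapolation can give 10⁵ CFU/ml where roughly 10⁷ are present. The error for Pseudomonas needs measuring. He should collect 100 µl of agar at several distances, working inward, disperse each sample in 900 µl of diluent and plate total dilutions of 10⁻² to 10⁻⁶. Colonies divided by the product of plated millilitres and total dilution will give densities he can compare.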